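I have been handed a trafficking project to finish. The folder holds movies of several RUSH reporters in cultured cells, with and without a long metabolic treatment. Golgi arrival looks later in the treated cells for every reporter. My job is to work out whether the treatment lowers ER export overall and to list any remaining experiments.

What do these movies share? My clock always starts at biotin addition, so slower unhooking would resemble slower export in every one. I need another way to release cargo, and ligand-triggered disaggregation of mutant FKBP provides it. I also need something never held back, so I will measure accumulation of natively tagged ERGIC-53 in new puncta. With prolonged starvation, those two can recover while RUSH lags, though I cannot assume that here. I will compare untreated, briefly treated and long-treated cells, and claim general slowing only where all three agree.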